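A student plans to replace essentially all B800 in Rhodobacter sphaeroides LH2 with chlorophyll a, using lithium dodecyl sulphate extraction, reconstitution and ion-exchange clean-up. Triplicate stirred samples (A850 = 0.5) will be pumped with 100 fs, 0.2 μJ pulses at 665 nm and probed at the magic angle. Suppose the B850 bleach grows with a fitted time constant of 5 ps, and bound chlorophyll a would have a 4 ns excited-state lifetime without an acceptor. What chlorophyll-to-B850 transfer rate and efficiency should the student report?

The student should report a transfer rate of about **2 × 10¹¹ s⁻¹ (0.2 ps⁻¹)** and an efficiency of about **99.9%**.

The 665 nm pulse mainly excites chlorophyll a, since B850 absorbs only weakly there. The B850 bleach therefore grows at the rate at which excited chlorophyll disappears, which is the sum of transfer and intrinsic decay:

k(transfer) = 1/(5 ps) − 1/(4,000 ps) ≈ 0.2 ps⁻¹.

The efficiency is the fraction of excitations leaving by transfer:

E = 1 − 5/4,000 ≈ 0.999.

Leftover unbound chlorophyll might seem a concern because it would also absorb the pump. To distort the rise, however, it would have to feed B850 within picoseconds. Ion exchange removes most of it, and any remaining in separate micelles is too distant to transfer on that timescale. It would give a long-lived signal near 670 nm without changing the B850 rise.

Transfer outpaces intrinsic decay about 800-fold, so virtually every excitation of bound chlorophyll a reaches B850.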